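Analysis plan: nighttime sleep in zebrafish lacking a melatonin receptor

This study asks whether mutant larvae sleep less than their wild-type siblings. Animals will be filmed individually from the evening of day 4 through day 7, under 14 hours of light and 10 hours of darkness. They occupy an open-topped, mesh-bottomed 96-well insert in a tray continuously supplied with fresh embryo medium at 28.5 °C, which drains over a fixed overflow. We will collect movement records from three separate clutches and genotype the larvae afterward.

The housing determines whether this recording needs protection against evaporation. In ordinary isolated wells, several days of water loss and daily replacement make salt levels climb and fall repeatedly. The remedy there is to apply optical adhesive film and discard wells with trapped air. Our wells, however, connect through mesh to constantly renewed medium, and the overflow fixes its depth. Salts cannot build up appreciably, and nobody has to top up the wells. The insert will therefore stay uncovered, and the standard analysis applies.

1. Start the flow and let the temperature settle before adding one larva to each well. Genotypes will be unknown at loading.
2. Calibrate movement detection with the medium running. Review footage from both light phases to make sure that swimming is detected and that ripples and mesh are ignored.
3. Record with the enclosure closed, monitoring temperature, flow, and tracking from outside. Treat the first night as acclimation.
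4. At the finish, examine every animal. While still blind to genotype, remove records from dead, damaged, or poorly tracked larvae, and document each reason.
5. Define a sleep bout as 60 seconds or more without movement. Calculate total sleep, bout number, bout length, and waking activity for each larva in each day and night.
6. Assign genotypes and plot the time courses by clutch. Wild types should show a clear daily rhythm, including vigorous activity on day 7. If they do not, investigate health, temperature, and flow before interpreting that run.
7. Take each larva's mean sleep over nights 5 and 6 as the main endpoint. Compare genotypes in a linear model that includes clutch, and give the difference in minutes per night with a 95% confidence interval.
8. Present bout structure and waking activity as secondary outcomes, to help distinguish altered sleep from a general change in movement.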